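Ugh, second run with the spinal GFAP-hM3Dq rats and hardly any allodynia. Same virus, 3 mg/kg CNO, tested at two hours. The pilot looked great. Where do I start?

Start with fresh CNO, as it's the cheapest likely culprit. Free base can precipitate in saline, so dissolve it fully in DMSO before diluting, or use the water-soluble salt, and check for crystals.

Then test at baseline, 30, 60, 120 and 240 minutes, since a single two-hour reading can miss the peak. Match the pilot's route and tester. If you've been dosing under anesthesia, inject awake and let the rats move freely, as allodynia appears to depend on touch and movement in the first 15 minutes or so. Already low baselines could also hide allodynia. If you have a pilot responder left, include it: a response there points to this cohort's expression.

If they're still flat, compare the reporter in two or three cords with pilot sections. Weak or misplaced signal suggests freeze-thawed virus, missed L4 to L5 injections, or less than three weeks' expression. If expression looks good, try deschloroclozapine at 0.1 mg/kg, alongside control-vector rats.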